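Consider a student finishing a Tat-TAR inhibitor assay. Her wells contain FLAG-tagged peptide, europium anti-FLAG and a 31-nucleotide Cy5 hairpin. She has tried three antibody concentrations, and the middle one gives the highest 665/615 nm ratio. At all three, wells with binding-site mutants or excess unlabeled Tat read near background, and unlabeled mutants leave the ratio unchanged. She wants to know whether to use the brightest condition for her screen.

Yes, she should. Brightness misleads when it comes from association that survives binding-site mutations and resists competitors, as can happen with streptavidin detection or long TAR constructs. She uses neither, and her signal already disappears when specific binding is prevented. The extra brightness is therefore useful, and a peak in the middle is expected because excess antibody lowers the signal. She can take that concentration, confirm as usual that Z′ exceeds 0.5 between uninhibited and competitor-treated wells, and begin screening.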